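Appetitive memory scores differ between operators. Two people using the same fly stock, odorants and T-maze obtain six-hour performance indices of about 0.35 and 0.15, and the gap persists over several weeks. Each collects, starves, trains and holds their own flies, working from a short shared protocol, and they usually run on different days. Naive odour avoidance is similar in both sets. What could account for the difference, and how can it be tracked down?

The likeliest cause is a difference in hunger, especially from how the flies are held during those six hours. Short protocols often leave this out, and similar naive avoidance doesn't rule it out. I would consider these, in order:

- One person may hold flies on food, or starve them less, which suppresses memory expression. Standardise on 18 to 22 hours on 1% agar beforehand and fresh agar vials afterwards, matching age and density.
- Holding conditions may weaken the memory. Reused vials can re-expose flies to odour or sugar, so use clean vials and plugs on the same quiet shelf.
- Training may deliver less reward. Hard tapping, recent anaesthesia or different sugar papers can reduce feeding. Share one batch of papers, transfer gently and allow at least a day after CO2.
- The days themselves may differ in humidity, temperature, testing time or earlier use of the maze. Log these and swap days.

Start by having both people run side by side from the same bottles, measuring immediate and six-hour memory, while each writes down exactly what the other does. Compare their actual vials and how they calculate the index, too. If the gap vanishes, suspect the day or a habit that changed under observation. If immediate scores differ, look at starvation, training or testing. If only six-hour scores differ, look at holding first.

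Then swap flies midway. Each person trains a batch and hands half to the other to hold, and one person tests everything blind. About eight reciprocal pairs per combination, spread over several days, is a reasonable start for a gap of 0.2. If the low score follows the holder, you have found the stage. Otherwise, repeat the swap for starvation, training and testing.

Confirm the cause by changing that one step in both directions, then write it into the protocol. Until then, each operator should run their own controls for every comparison.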